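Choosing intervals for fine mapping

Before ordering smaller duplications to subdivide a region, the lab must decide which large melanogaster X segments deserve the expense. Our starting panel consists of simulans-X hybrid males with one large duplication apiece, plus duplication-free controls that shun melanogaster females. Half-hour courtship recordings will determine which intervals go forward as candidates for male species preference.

Choose intervals by comparing courtship of F1 hybrid and simulans females within each line.

1. Check that controls sometimes court F1 females and that melanogaster-X hybrids prefer them, because this approach is lightly tested.
2. Split each line evenly between those two targets. Pure melanogaster females may be rejected even when a segment shifts preference.
3. Subtract the fraction courting simulans from the fraction courting F1. Advance positive differences passing Holm-corrected Fisher's exact tests.
4. Use fellow duplication lines as the benchmark. Carriers court much less than duplication-free controls, which can mimic a shift.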